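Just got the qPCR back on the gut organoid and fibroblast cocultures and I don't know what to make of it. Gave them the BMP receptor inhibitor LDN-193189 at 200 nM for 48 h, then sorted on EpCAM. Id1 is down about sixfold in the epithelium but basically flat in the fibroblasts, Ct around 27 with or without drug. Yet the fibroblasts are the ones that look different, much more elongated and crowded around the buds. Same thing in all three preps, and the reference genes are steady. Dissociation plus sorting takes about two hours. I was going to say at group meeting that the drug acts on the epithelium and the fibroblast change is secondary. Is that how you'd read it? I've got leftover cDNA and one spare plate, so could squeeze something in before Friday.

I wouldn't say that yet. The epithelium responded, but flat Id1 doesn't rule out a direct effect on fibroblasts. Id1 mRNA turns over quickly, so two hours of processing without drug could erase a difference, even if the epithelium retains one. Alternatively, the fibroblasts may have little BMP signalling to inhibit, or only a subset may respond. Id1 could also be a poor readout in these cells, since a target can track a pathway in one tissue and miss it in the next.

Before Friday, I'd do the following:

1. Run Id2, Id3 and Smad6 on the leftover cDNA. A drop in fibroblasts would support a direct response, although flat results remain ambiguous.
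2. Use the spare plate for vehicle versus 200 nM LDN for one to two hours, then fix in place and stain for pSMAD1/5/9 and EpCAM. Rapid loss of nuclear signal in fibroblasts argues for direct inhibition. Include BMP4 at 50 ng/ml with and without LDN, so that a low baseline is interpretable.

At group meeting, I'd say, "LDN lowers epithelial Id1 and changes fibroblast morphology, but we don't yet know whether that change is direct."

Afterwards, treat fibroblasts alone for 48 hours and lyse them in the well, including DMH1 as a check on LDN's off-target effects. Elongation there would show that the epithelium isn't required. Use whichever targets fall with both drugs as your fibroblast readout. For future sorts, keep drug in the treated samples' buffers.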